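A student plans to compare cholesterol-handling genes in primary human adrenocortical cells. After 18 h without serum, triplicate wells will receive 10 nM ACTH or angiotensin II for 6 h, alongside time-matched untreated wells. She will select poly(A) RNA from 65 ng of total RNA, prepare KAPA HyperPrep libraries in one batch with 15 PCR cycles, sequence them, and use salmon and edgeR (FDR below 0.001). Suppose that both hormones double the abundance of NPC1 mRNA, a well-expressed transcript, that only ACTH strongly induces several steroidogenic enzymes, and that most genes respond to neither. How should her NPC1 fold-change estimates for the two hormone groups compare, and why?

The comparison depends on whether a doubling of NPC1 mRNA passes through library preparation and normalization equally in both hormone groups. Each fold change compares the same transcript in treated and untreated wells, so biases from its length, GC content and poly(A) capture largely cancel. Time-matched controls account for continued serum deprivation, and all libraries share one batch.

One possible source of a false difference is amplification from a modest input. Roughly 1 to 3% of 65 ng is mRNA, or about 1 ng, which corresponds to around a billion molecules. A transcript at 50 copies per million would contribute tens of thousands of these. Even if only a few percent reached the library, sampling noise would be a few percent. Fifteen PCR cycles may add duplicates, but should not favour NPC1 under one hormone. Erasing or exaggerating a doubling would require a far larger, treatment-specific distortion.

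A second possibility is that the steroidogenic transcripts induced by ACTH take up a larger share of the reads. If they rose from 5% to 20% of the library, for illustration, every other gene's share would fall by about 16%, and scaling by total reads would turn a doubling into about 1.7-fold. However, edgeR's standard TMM normalization trims away strongly changing genes and takes its scale from the rest. Since most genes respond to neither hormone, its assumption holds, and the remaining cost is a small loss of depth.

The two NPC1 estimates should therefore be similar, each near twofold, or a log2 fold change of about 1, using salmon-derived counts with the usual TMM step. Small differences will reflect ordinary well-to-well and counting variation. One estimate might pass the strict FDR threshold while the other narrowly misses, but that would not show different responses, and a direct contrast of ACTH with angiotensin II should be near zero for NPC1.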